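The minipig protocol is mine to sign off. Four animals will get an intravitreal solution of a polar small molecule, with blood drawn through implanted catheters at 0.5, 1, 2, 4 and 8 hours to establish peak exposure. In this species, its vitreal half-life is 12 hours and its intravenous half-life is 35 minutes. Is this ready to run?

Stress from repeated needle sticks isn't a concern with catheters in place. I'm more bothered that the schedule uses an emptying rate as though it were a delivery rate. Anything that collects in an unobserved pool on the way will show up downstream late.

In rabbits, drug can reach blood long after leaving the vitreous, probably via a stage nearly as slow as vitreal elimination. Equal rates here would put the peak near 18 hours, so we'd stop on the rise and understate exposure. Minipig evidence is thin and labs disagree, which makes this a suspicion to test.

I'll simulate direct transfer and transit half-lives of 4, 12 and 36 hours. The early draws stay, since some drugs peak promptly, and I'll add 12, 18, 24, 36, 48 and 72 hours. Before signing, I'll also specify that we fit the transit rate to these plasma data, with the minipig vitreal and systemic rates fixed, and compare the curve's shape with the direct prediction.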